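A long drink can cut urine's overall concentration to a quarter. Analysts divide by that concentration to correct for dilution, but a background signal that never dilutes then appears to have risen fourfold, although nothing has been added.

In yeast, DNA repair is scored as colonies from a cut plasmid over colonies from an intact one. An intact plasmid bearing chromosome-end repeats can fail in a particular mutant, probably owing to the repeats, making repair look better. In both cases, a shrinking divisor passes for a growing signal.

**Exercise**

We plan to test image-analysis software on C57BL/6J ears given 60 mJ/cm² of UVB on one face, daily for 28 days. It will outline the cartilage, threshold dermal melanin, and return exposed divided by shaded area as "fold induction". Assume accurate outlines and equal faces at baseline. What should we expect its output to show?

**Solution**

The divisor comes from treated material, so any fall in it will be read as induction. Exposed dermis stands where the urine signal and cut plasmid stood, and shaded dermis is the divisor. Its melanin does fall below normal under this regimen, while the total stays near normal. Expect an overestimate. With a constant total, an output of three would mean only a 50% gain, alongside a 50% loss.

Have the software export each face's melanin area per millimetre of ear. Supply matched sham-irradiated ears, identically stained and thresholded, and calculate treated over sham for each anatomical face and for their sum.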